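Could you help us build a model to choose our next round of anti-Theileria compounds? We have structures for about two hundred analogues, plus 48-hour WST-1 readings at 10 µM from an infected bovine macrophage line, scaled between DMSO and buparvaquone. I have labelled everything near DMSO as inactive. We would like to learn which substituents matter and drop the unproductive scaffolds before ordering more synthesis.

A model fitted to those labels would learn what inhibits macrophages, and could tell you to abandon a good antiparasitic scaffold. Related compounds can share the ability to lower parasite load while sparing host growth, so a whole family could be mislabelled. Cross-validation against the same labels would never reveal it.

1. Reset the antiparasitic labels to unknown, keeping WST-1 as a separate host measurement.
2. Image every analogue at your existing dose and time, with DMSO and 50 ng/mL buparvaquone, using DAPI and H3K18me1 staining. Score parasite nuclei in a minimum of 50 cells per condition in each of three experiments.
3. Make the modelling target 1 − (analogue nuclei per cell / DMSO nuclei per cell). For binary labels, require a reduction three standard deviations beyond DMSO, with no requirement for host inhibition.
4. Counterscreen analogues that also lower host counts on uninfected cells.
5. Confirm leading analogues at lower doses and in a second infected line, then fit the model.

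Interpret the favoured substituents cautiously, since even a host-sparing compound may act on a host target.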